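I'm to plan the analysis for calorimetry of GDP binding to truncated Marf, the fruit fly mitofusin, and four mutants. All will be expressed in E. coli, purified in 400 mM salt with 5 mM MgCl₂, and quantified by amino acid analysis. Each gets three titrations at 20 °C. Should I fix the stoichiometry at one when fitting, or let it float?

Ordinarily I'd worry about protein concentration, but amino acid analysis covers that.

Fixing it at one also assumes that every site starts vacant, although these proteins will have folded surrounded by the ligand. Anything a living host has already delivered reduces what my own addition can accomplish. I'm reminded of methylation-dependent DNA put into leaves: directing a methylating enzyme to it can change nothing, probably because the plant got there first.

Here E. coli would be the leaf, and occupied sites would give no binding heat. A floating stoichiometry would come out low, while a fixed one would distort the affinity. I might even call a mutant binding-defective because it holds nucleotide especially well.

Truncated human MFN2 keeps host nucleotide and stays mostly dimeric in these buffers. MFN1 purifies satisfactorily, though, so I can only suspect Marf. I'll first examine denatured aliquots by HPLC, since fitted stoichiometry can be low even with empty protein.

If nucleotide appears, I'll try the MFN2 procedure on all five: no magnesium, 1 M NaCl through lysis and Ni-NTA, and 800 mM in overnight dialysis. Gel filtration will introduce 150 mM KCl and 5 mM MgCl₂. After confirming stable, empty monomers, I'll titrate and let the stoichiometry float.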